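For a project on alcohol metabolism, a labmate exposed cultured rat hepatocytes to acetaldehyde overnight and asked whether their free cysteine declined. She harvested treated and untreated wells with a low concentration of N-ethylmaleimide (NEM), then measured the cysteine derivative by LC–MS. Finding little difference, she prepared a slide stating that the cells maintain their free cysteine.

That slide could report stability where free cysteine has actually fallen. Acetaldehyde binds cysteine reversibly, and even mild NEM can draw it back out and count it. She should extract fresh wells in 80% methanol without NEM and compare 1DC and 3GC, cysteine's irreversible conjugates with triose phosphates, against labelled standards by HILIC–MS. Lower levels would suggest less free cysteine, unless triose phosphates or conjugate export also changed, so she must measure those. The evidence comes from pyruvate-treated cancer cells, so she should first confirm that both surrogates track cystine supply in hepatocytes.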